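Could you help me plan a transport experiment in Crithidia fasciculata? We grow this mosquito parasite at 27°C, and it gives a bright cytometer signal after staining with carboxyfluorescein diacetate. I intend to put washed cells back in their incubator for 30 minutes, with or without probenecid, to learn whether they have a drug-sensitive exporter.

Your signal arises when control cells expel dye while blocked cells stay bright, so slow export can conceal a working pump. In Trypanosoma cruzi, separation can be severalfold greater at 37°C than at the 27°C growth temperature. That may not carry over to Crithidia, so pilot loading and efflux at both temperatures, titrating probenecid around 7.5 mM. Compare each sample with its own temperature's vehicle control, and save aliquots after loading to check starting brightness. Confirm viability in every warm treatment, since your organism may tolerate heat poorly. Do not conclude that export is absent from 27°C alone.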